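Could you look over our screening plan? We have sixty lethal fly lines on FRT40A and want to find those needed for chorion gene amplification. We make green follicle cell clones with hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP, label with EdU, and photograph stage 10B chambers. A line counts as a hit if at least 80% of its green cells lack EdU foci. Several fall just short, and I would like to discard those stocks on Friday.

Keep them, because your cutoff could reject lines with a complete defect. Once chambers reach stage 6, cells that retain Gal80 can express GFP, probably because this driver outgrows repression. If a quarter of your green cells are non-mutant, a perfect hit scores only about 75%.

Younger chambers would avoid the problem, but they have no amplification foci. Retest the lines against a ubiquitin-driven nuclear RFP chromosome, scoring RFP-negative cells at stage 10B, and choose hits from those counts.

Handling can also erase nuclear markers and staining in cells that look healthy. Tease ovarioles apart with needles, and fix before pipetting with 1000 µl tips. Seek twin spots away from the naturally bright polar and stalk cells, and reject patches with condensed DNA and diffuse nuclear signal. Process ovaries unable to form clones alongside, to see what damage looks like.

The leak has been described only informally, so count green cells at stage 10B in matched females without FLP. Meanwhile, record the genotypes in your existing photographs as uncertain.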